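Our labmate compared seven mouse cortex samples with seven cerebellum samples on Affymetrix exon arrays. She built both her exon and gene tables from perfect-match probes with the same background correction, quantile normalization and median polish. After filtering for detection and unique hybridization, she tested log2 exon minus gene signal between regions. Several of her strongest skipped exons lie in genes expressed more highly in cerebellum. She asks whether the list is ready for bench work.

The usual approach subtracts the gene's change from the exon's change, and its weakness is that the two estimates may respond unequally to expression. That happens when IterPLIER gene values are paired with PLIER exon values. The gene change comes out larger, so exons seem skipped wherever expression rises and included wherever it falls. Skipped exons in up-regulated genes would deserve suspicion under that pairing.

Her tables, however, both came from the same three processing steps, which together make up RMA. The mismatch is absent, and there is no reason to summarize the arrays again. Real skipping occurs in up-regulated genes too, so a few such hits are no cause for alarm.

She should keep her list and include the routine plot of splicing index against log2 gene fold change, where the correlation should be near zero. She can rank exons by effect size and adjusted p-value, then design primers in the flanking exons. As with any array screen for splicing, the hits remain candidates until RT-PCR confirms them.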